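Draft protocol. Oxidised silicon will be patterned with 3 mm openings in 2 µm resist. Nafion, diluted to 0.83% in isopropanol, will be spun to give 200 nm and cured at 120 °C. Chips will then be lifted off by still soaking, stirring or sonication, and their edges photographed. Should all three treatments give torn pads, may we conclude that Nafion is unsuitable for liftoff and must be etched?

Comments. All three treatments share a wall that is tall beside the finished coating but low beside the liquid that delivers it. A wall that emerges while liquid can still flow lets it part into separate pools. One that emerges late is probably left draped in an unbroken skin, which must rip however gently it is removed.

At about 0.3% solids by volume, your 200 nm represents nearly 70 µm of dispersion, against 2 µm of resist. Tearing in every group could therefore originate before any chip enters the bath, and you might abandon a workable method.

Nafion can be lifted off using resist around a hundred times the dry film thickness. The support is practical experience at millimetre scale, with no established minimum, but a tenfold margin shouldn't be presumed enough. Revise as follows.

1. Form the openings in 15–20 µm of AZ 4620.
2. Spin the dispersion at 750–1000 rpm for 3–10 seconds.
3. Cure for 20 minutes at 120 °C in a convection oven.
4. Establish solvent, soak time and agitation on a coupon, then count missing or bridged pads.
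5. If Nafion spans the walls, deposit less before trying thinner resist.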